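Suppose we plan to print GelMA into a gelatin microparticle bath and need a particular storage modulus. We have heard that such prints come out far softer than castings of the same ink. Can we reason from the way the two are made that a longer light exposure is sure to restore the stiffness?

No, although it is worth trying. Write printed G′ = cast G′ × c × s, where c represents curing and s represents pores, dilution and filament fusion. Treating these as separate multipliers is an assumption. Their product is roughly 1/15 for highly functionalized 10% porcine GelMA in FRESH v2.0, but a product cannot reveal either factor. Extra light helps substantially only if incomplete curing contributes substantially. So measure normally cured and longer-cured prints beside matched castings, adopt the longer exposure if it closes much of the gap, and report the prints' own modulus.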